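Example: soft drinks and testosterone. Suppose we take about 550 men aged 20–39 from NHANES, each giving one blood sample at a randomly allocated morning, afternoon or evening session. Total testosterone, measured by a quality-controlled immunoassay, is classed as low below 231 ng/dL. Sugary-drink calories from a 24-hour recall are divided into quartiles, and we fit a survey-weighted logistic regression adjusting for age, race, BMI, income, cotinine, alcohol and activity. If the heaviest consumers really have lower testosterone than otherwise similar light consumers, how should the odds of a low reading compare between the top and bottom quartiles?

Shifting the testosterone distribution downwards puts a larger share of men below a fixed cutoff. Testosterone also falls during the day, so might sampling time distort the comparison? It would need to differ systematically between heavy and light consumers, and random session allocation makes that unlikely. Later sampling adds low readings in both groups. A single recall misclassifies some men's usual intake, which tends to weaken the association, and with roughly 140 men per quartile the confidence interval will be wide. The expected direction is unchanged: the top quartile should have higher odds of a low reading than the bottom, giving an adjusted odds ratio above one.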